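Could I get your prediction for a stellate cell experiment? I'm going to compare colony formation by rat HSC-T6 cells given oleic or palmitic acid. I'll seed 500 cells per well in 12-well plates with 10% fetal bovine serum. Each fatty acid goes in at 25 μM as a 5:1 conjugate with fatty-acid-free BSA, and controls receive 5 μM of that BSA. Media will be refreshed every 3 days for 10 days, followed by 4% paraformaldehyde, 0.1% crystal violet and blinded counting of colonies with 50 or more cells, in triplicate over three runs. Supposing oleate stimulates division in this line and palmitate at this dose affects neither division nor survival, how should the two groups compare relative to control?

A colony assay scores the seeded cells that survive and complete enough divisions to reach 50 cells, which takes about six doublings. Faster division enlarges colonies that would have qualified anyway and carries slower clones over that threshold by day 10.

The fatty acids arrive bound to albumin, which can itself affect growth by binding lipids and other serum factors. For the carrier to explain a difference, though, it would have to differ between groups. At 5:1, 25 μM fatty acid brings 5 μM BSA, exactly what your controls receive. That is also a small addition to the roughly 30 to 40 μM albumin already supplied by 10% serum. The control's BSA starts out unloaded, but it is too small a share of the total to deplete serum lipids appreciably. You describe no DMSO, and the palmitate wells provide a further comparison with the same amount of loaded carrier.

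I therefore expect oleate to give larger colonies and more that meet your cutoff, while palmitate should match the BSA control in both number and size, within replicate variation. With control set to 100%, oleate should lie above it and palmitate close to it. The size of the increase in number depends on how many control clones fall short of 50 cells, so if most already qualify, oleate's effect will be most evident in colony size.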